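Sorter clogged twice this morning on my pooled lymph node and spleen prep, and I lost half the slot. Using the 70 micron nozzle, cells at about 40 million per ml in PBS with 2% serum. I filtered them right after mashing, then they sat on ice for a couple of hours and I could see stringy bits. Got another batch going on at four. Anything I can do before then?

Those strings are almost certainly DNA from dead cells, so add DNase and refilter immediately before sorting.

1. Resuspend in HBSS containing calcium and magnesium, 2% serum and 100 µg/ml DNase I for 15 minutes at room temperature. Leave out EDTA here, because it inhibits the enzyme.
2. Wash and resuspend at 10 to 20 million per ml, keeping about 25 µg/ml DNase and 1 to 5 mM magnesium chloride in the buffer.
3. Pass the cells through a 35 to 40 micron strainer at the sorter. Load small aliquots, keeping the rest on ice and filtering each as you go.
4. If you haven't made the prep yet, do it as late as possible, trim off the fat, mash gently and keep red cell lysis short.

If you can't find DNase, use calcium- and magnesium-free PBS with 2% serum and 2 mM EDTA, lift out any strings, then dilute and filter as above. Negative bead enrichment, if you have it, will win back the time lost by diluting.

Ask the operator now to clean the nozzle and flush the sample line, since this morning's debris may still be there. A 70 micron nozzle is fine for lymphocytes, but if a clean sample still clogs, switch to the 100, allowing time for setup.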